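Plasma amino acid analysis is meant to show what was circulating in an animal. When mouse blood waits two hours on ice, however, much of its arginine can be replaced by ornithine, probably through continuing enzyme action. The general signature of such delays is a shortfall in one form alongside a surplus of another.

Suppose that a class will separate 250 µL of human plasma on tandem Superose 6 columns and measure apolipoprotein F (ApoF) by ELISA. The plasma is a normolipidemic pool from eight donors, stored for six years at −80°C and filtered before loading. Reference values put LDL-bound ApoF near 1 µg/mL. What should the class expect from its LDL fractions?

This specimen has also waited with its components unseparated, and given years, even very slow rearrangement can go nearly to completion. The shortfall here falls on LDL-bound ApoF, which will read close to zero. Students might wrongly blame the donors or the antibody.

Where the surplus lies has to be learned: ApoF that leaves LDL in the freezer elutes at about 96 kDa. The HDL-associated pool at 470 kDa appears not to contribute. Thus, while the mouse blood is best collected again, this sample can still yield an estimate.

The class should assay from before LDL until past albumin, total the ApoF in the LDL and 96 kDa peaks, and divide by 0.25 mL. It is this reconstructed figure that should lie near 1 µg/mL.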